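A band near 50 kDa can appear on leaf immunoblots when reductant is omitted. It sits where a target linked to a small partner might run, yet may be background, probably on the abundant protein Rubisco. The mechanism is unknown, but the error is general: a plausible position gets accepted as an identity.

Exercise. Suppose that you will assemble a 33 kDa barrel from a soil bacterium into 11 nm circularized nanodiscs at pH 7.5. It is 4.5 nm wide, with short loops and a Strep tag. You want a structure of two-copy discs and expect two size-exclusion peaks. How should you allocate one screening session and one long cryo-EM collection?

Solution. The schedule depends on knowing a fraction's contents from its mobility, and mobility tends to be read as whatever we expected. The early peak, like the blot band, lies where a complex ought to be. Only the logic is shared, so the direction must come from knowledge of nanodiscs. Two barrels would span this entire 9 nm bilayer, and collecting on the early peak could waste the session on singles.

Two-copy discs can elute after one-copy discs, even alongside singles in a smaller scaffold, probably because added protein replaces lipid inside an inextensible belt. For this barrel, that remains a suspicion. Freeze grids from each peak separately and use the screening session to count barrels in class averages. Commit the long collection to whichever peak shows pairs, provisionally the later one.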